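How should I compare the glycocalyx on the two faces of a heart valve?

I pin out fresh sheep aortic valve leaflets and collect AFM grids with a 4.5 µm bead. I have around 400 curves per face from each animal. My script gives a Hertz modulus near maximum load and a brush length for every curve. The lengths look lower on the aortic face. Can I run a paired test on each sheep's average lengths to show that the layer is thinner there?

Hold off, because a lower average could also mean that less of that face is coated. Excised endothelium can have bare patches, and your script will give those a length too. Bare cells often stiffen as you press deeper, which the model interprets as a short brush over a stiff cell. Switching to medians leaves those false lengths in the data.

Put all the curves, including any without a modulus plateau, on a plot of log deep modulus against log length. Fit a mixture of two Gaussians, keep the best of many random starts, and give each curve its likeliest label. Long and soft means covered, while short and stiff means bare.

Now make two paired comparisons, one of covered fraction and one of mean log length at covered sites. Throw away the bare lengths.

This approach rests on limited mouse aorta work, so test it on your leaflets. The labels should map into patches, and partial hyaluronidase digestion should shift curves into the bare cluster without moving either center much.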